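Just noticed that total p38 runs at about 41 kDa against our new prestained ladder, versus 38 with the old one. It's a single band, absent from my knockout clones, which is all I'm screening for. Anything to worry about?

No, a single band that disappears in your knockouts is good evidence that it's p38. The dyes on prestained markers alter their migration, so ladders commonly disagree by a few kDa. Note which ladder you used, keep a parental lane on each blot, and carry on screening.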